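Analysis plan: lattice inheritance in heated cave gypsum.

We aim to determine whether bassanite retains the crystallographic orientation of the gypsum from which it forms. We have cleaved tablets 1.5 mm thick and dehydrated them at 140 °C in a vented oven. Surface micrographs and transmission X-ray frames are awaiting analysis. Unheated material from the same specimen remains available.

The primary test will use gypsum ground below 35 µm before an hour's heating at 130 °C. We will record short electron diffraction exposures across several porous grains. Single-crystal patterns from originally single grains will count as support for inheritance.

The tablets will serve only for comparison. At their thickness, retained water probably causes dissolution and reprecipitation despite venting, leaving essentially random bassanite beneath an aligned skin. We will therefore neither reject inheritance because of their X-ray rings nor infer bulk alignment from their shape or surface needles.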